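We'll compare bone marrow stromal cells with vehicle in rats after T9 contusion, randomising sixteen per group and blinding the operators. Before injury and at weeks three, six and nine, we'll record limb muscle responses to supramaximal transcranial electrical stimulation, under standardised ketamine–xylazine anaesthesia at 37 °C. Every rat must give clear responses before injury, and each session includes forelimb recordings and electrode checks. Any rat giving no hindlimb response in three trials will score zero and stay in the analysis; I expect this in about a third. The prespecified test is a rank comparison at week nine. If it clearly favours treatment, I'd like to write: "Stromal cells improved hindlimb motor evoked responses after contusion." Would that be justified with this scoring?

Your sentence needs a zero to represent a real failure to respond, the test to handle those zeros fairly, and the wording to stay within what you recorded.

The meaning of a zero deserves the most pressure, because an absent response can also come from deep anaesthesia, cooling, a poor electrode or inadequate stimulation. Here, every rat will have responded before injury, anaesthesia and temperature are standardised, and stimulation is supramaximal. Forelimb recordings show that the stimulus is activating motor pathways above T9 in that same session, while electrode checks cover the recording side. A silent hindlimb under those conditions is a real outcome. It need not mean that no axons survive, only that the response is below detection, which properly places it beneath every measurable one. Three trials might miss an intermittent response, but the same rule applies to both randomised groups under blinded operators.

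Next is whether a third of the animals can share one score. A rank test needs only their order, so the exact value below the detection limit is irrelevant. With the usual handling of ties, a tied third reduces the variance of the rank statistic by only about 4%. You cannot see differences among the silent animals, which may cost sensitivity, but that does not manufacture a treatment effect. Dropping them would be the real bias, since treatment may determine which rats respond at all. Prespecifying week nine also prevents selection of the most flattering session.

This scoring would not suit latency, where zero would rank as the fastest conduction, but it suits response size, which is how I read your score. A favourable result could reflect more responders, larger responses or both, and each counts as improvement.

Finally, strong transcranial stimulation can recruit brainstem pathways, and responses can grow through tissue sparing or increased excitability below the lesion. Those possibilities would undermine a claim of corticospinal regeneration or better walking. You claim neither, and the evoked response would have improved by any of those routes.

If the prespecified comparison clearly favours treatment, your sentence is justified. Go ahead with the scoring as planned, keeping the zeros in the analysis.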